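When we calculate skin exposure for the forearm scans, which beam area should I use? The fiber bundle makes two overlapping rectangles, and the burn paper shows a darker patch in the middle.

Base it on the overlap patch, because the limit applies to the highest local exposure. Dividing total energy by the whole footprint would underestimate it. Burn paper locates the hot spot but is too nonlinear to measure it.

- Ideally, put a 3.5 mm aperture, the standard averaging size for skin, over an energy meter at the skin plane. Scan for the highest reading and divide by 0.096 cm².
- Without an aperture, divide each rectangle's energy by its own area and add the two. For equal rectangles, that is total energy over the area of one. Leave a generous margin, since this assumes each is uniform.

Compare the result with both ANSI Z136.1 skin limits:

- For a single nanosecond pulse, the limit is 20 mJ/cm² from 400 to 700 nm, rising to about 32 at 800 nm and 100 at 1064 nm.
- For more than ten seconds on one spot, average irradiance is limited to 200 mW/cm² in the visible and about 320 at 800 nm. Above 10 Hz this is the tighter limit, allowing about 16 mJ/cm² per pulse at 20 Hz and 800 nm.

Check every wavelength you use and the range of possible skin distances, since the overlap changes with standoff. Have your laser safety officer confirm the figures against your local standard before scanning anyone.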